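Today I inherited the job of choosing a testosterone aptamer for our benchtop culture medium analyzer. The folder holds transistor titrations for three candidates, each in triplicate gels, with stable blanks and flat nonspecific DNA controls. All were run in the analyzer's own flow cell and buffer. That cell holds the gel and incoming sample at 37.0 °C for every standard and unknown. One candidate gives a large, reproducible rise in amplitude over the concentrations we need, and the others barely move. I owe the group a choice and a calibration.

My first question is whether this ranking will survive in use. These gels evidently sense refolding through capacitance, which is how an uncharged steroid can register with little DNA in physiological salt. Temperature can change that refolding enough to erase or invert the signal while binding continues. If we screened on the bench and then measured somewhere warmer, or let the gel drift, I would need rankings and polarities at several controlled temperatures.

Here, though, the flow cell fixes everything at 37.0 °C, and the screen was done in that cell. There is no temperature difference to upset the choice. The quiet candidates might respond when cooler, but that would not help this instrument.

I will take the strong responder and calibrate normally. I will subtract the blank amplitude to get R, fit R = Rmax·c/(KD + c) against free testosterone concentration c, and read unknowns from c = KD·R/(Rmax − R), staying below saturation. My report will give the polarity as positive and KD as apparent, both at 37.0 °C. I do not need a temperature series.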